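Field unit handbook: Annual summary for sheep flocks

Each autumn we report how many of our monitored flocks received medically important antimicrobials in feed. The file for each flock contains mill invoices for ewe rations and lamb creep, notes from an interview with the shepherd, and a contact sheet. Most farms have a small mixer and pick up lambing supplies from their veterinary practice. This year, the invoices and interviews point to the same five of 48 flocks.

A farm with its own mixer and an account at the veterinary practice can medicate feed without involving a mill. The shepherd may not recall a short course given at lambing, so matching invoices and interviews establish only that at least five flocks received these drugs.

1. Request sales records and prescriptions from all practices attending each flock, because direct premix sales are recorded there. Include paper prescriptions and those carried over from last season.
2. Look for a mill delivery or practice sale against every prescription. Mark it unfilled only when both are absent, or you will discard the very flocks you are seeking.
3. Check deliveries against prescriptions as well, since some feed may arrive without one.
4. Ask shepherds what they added to creep or milk during outbreaks, because general questions can miss this.
5. Count flocks with any purchase or reported use. Keep unfilled prescriptions separate, as they show only intent.

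In dairy herds the shortfall may approach half, on limited evidence. Find the figure for sheep by comparing our counts before and after these checks.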